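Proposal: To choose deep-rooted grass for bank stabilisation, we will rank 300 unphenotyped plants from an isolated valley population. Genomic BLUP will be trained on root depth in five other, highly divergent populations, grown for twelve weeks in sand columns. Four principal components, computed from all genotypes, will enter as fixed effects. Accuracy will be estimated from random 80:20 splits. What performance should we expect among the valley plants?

Review: The forecast comes from interpolation, but the intended use is extrapolation. A freely fitted trend can behave well throughout the data that produced it and be badly wrong elsewhere, and randomly resampling those data seldom exposes the weakness.

The trends here are the four component slopes, which escape the shrinkage applied to the genomic term. Including valley genotypes when computing the axes supplies no root measurements to anchor them. Expect the splits to be optimistic. As for the components themselves, they most often make little difference, but occasionally cut the correlation between prediction and phenotype by several tenths, probably through unstable slopes. A poorly connected population is the most worrying target, so you could propagate shallow-rooted plants while quoting a respectable accuracy. The evidence is inconsistent between labs, and I can't say which outcome you will get.

To obtain a defensible expectation, set aside each measured population completely and score predictions inside it. Do this with the components, with a population factor (which tends to lose a little), and with only an intercept. Propose the last as your working model, replacing it only for consistent gains, and quote the worst result alongside the mean. Also examine the relationship matrix with the leading components' contribution removed. If the valley plants retain few ties to training, even that estimate may be generous.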